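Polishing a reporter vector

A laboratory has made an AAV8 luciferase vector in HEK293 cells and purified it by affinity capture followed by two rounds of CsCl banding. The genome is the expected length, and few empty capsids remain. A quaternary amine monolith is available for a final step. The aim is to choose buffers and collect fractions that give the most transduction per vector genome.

The decisive choice is to put 10 mM MgCl₂ in both running buffers. Some full capsids expose their negatively charged VP1-unique region (VP1u) and appear less potent, yet band normally in CsCl. With this much magnesium they form a late peak. Without magnesium they largely overlap the main peak, so trimming its tail achieves little. The customary 2 mM is unverified for AAV8.

1. Prepare buffer A from 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. For B, also include 1 M NaCl.
2. Dilute the sample in magnesium-free A to keep conductivity low, but equilibrate and wash with complete A.
3. Run a linear gradient to about 250 mM NaCl, then strip.
4. Collect the main peak between the empty capsids and the late peak, and neutralize promptly.

Confirm the rejected particles with a VP1u antibody on intact capsids, since they are only slightly more deamidated. Expect a potency gain of about a fifth at most. Evidence for that gain is thin, so compare fractions at several matched genome doses.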